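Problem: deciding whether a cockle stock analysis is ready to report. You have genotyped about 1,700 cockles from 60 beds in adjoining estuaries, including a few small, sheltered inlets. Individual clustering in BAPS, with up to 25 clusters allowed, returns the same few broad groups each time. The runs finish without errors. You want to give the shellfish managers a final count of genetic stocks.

Cluster the beds as groups, and require your individual analysis to score at least as well before reporting it. Try ten group runs at maximum K = 30, keeping the cockles, loci and model identical, and note the highest log marginal likelihood.

Diagnosis: A lower individual score means that the search failed, since the bed solution was among its possible answers. The maximum also restricts the fineness of the initial partition, so large samples can repeatedly lose small, weakly separated stocks even when the final count is far below the limit.

Fix: Run replicates at much larger maxima, such as 100, 300, 500 and 800. These are only guides, so continue until the score meets or passes the bed value and gains cease. If available, also use the bed partition as a starting point. Compare memberships, take the best-scoring result into any admixture analysis, and report the maxima and both sets of scores.

Cautions: If beds are heavily mixed, their score is easily beaten, so rely on increasing the maximum. Passing does not guarantee the global optimum, and siblings can form spurious stocks.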